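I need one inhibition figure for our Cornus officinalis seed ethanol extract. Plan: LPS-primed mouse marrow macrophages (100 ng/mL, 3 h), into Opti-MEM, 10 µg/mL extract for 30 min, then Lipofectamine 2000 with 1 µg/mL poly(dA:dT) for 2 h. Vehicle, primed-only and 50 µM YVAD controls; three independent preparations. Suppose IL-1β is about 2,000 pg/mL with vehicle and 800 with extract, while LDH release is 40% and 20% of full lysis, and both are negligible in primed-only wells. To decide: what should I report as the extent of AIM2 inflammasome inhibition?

With negligible background, IL-1β falls by (2,000 − 800)/2,000, or 60%, and LDH release falls by 50%.

Does the choice of readout matter? IL-1β reflects cytokine processing and release, while LDH reflects lysis, so they need not match exactly. A ten-point gap is small for three preparations, and both indicate a little over half or about half inhibition. Lower LDH also argues against the extract simply killing cells, and adding it after priming limits effects on pro-IL-1β supply. The figure describes pathway output without identifying the step affected.

I will report about 60% inhibition of poly(dA:dT)-induced IL-1β release at 10 µg/mL, with the spread across preparations and the 50% LDH reduction as support.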